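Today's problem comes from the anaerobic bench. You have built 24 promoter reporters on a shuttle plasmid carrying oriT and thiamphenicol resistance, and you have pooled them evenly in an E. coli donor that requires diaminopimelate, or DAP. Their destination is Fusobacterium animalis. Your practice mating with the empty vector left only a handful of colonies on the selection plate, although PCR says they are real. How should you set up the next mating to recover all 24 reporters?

The change I most want you to remember is to give the recipient 15 minutes in 12% ethanol before it meets the donor. Hope for roughly four times the efficiency. Some of you would reach for heat shock, which helps certain other bacteria, but don't count on 15 minutes at 42°C here. You could be giving up three quarters of the available transfer.

Now, how many cells? For a 95% chance of recovering k equally abundant constructs, you need about k × ln(20k) independent transconjugants, so about 150 for your 24. Untreated recipients yield only 10^-8 to 10^-7 transconjugants each. That means 1.5 to 15 billion cells before any help from ethanol, plus a margin for uneven pooling and sibling colonies.

First, grow the donor for about nine hours with DAP, and the recipient anaerobically for about six in tryptic soy broth with 5 µg/mL hemin and 1 µg/mL menadione. Second, spin both at 3,500 × g for five minutes and wash in antibiotic-free medium. Third, give the recipient alone its 15 minutes in 12% ethanol by volume, and wash the ethanol away. Fourth, combine the partners in 1 mL of supplemented broth and pellet at 1,500 × g for five minutes. Fifth, spot onto Columbia agar with hemin, menadione and 300 µM DAP, and incubate anaerobically at 37°C for 18 to 20 hours. Finally, select anaerobically on 5 µg/mL thiamphenicol without DAP, so the donor cannot grow, and genotype the colonies.

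The evidence for ethanol covers just one strain, so check yours first. Split several independent cultures among ethanol, heat and no treatment, counting live recipients before and after. Compare total colonies as well as efficiency, since killing recipients can flatter the ratio. Ease the treatment if survival is poor, and let total yield decide your donor-to-recipient ratio.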